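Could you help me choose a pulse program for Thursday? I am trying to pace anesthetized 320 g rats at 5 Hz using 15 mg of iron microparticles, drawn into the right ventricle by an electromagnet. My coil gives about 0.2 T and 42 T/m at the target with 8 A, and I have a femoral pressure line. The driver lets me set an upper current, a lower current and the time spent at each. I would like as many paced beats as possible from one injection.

Set the lower current to zero and stay there for most of each cycle. Collect at 8 A during injection and for 30–60 seconds afterward, then alternate 40 ms at 16 A with 160 ms at a measured 0 A. The particles apparently must loosen before they can strike the wall again. A holding current or brief gap saves iron but nearly eliminates capture, so tolerate some washout and expect up to about twenty seconds of pacing. This timing is not a proven optimum, so confirm synchronized beats on your pressure line.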